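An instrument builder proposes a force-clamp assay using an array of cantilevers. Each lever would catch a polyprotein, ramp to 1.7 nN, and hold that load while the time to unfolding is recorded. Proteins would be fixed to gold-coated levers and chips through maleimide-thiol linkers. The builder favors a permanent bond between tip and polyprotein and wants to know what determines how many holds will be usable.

A hold begins only if every link survives the ramp. Usable holds therefore cannot outnumber single tethers multiplied by the fraction reaching 1.7 nN, and a permanent pickup bond secures just one link. In constant-speed polyprotein pulling on maleimide-PEG glass and silicon nitride, bench experience is that SpyTag/SpyCatcher peaks below reversible Fgβ/SdrG, which exceeds 2 nN, although the proteins differ too. Carrying that ranking over to gold and sustained loads is the assumed step. Start with Fgβ/SdrG, and check survival at 1.7 nN in a pilot before fixing the clamp force.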